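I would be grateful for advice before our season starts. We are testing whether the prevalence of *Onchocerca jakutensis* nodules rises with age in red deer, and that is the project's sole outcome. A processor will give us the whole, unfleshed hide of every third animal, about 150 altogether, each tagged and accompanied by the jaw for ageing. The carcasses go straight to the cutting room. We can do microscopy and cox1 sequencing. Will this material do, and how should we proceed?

Go ahead with the hides, and analyse them as an ordinary prevalence survey. Hides mislead when the question involves *O. flexuosa* or the mix of species, because that worm's nodules tend to remain in the back fascia after skinning. Your only outcome is *O. jakutensis* nodules, which stick to the hide, so you are receiving the right tissue and do not need carcass access.

1. Hold the processor to every third animal, whether or not it has obvious lumps. Check the tag against the jaw on arrival, and note sex, origin and date.
2. Lay each hide inner side up in good light. Look and feel across all of it, taking particular care over the lower back and thighs. Ideally, the examiner should not know the jaw age.
3. Note the body region of each nodule and remove it to a labelled tube. If an important area has been cut away, record it as unexamined and keep that hide out of the main analysis.
4. Confirm the species by morphology and cox1. Being on a hide does not by itself make a worm *O. jakutensis*.
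5. Call a deer positive when it has at least one confirmed nodule. In each age class, divide positives by deer examined and give a 95% binomial interval, such as the Wilson interval.
6. Test the trend by logistic regression of nodule status on age, allowing for sex and origin if numbers permit.

If an age class has no positives, its upper 95% limit is about 3/(n × s), where n is the number examined and s is your chance of detecting a deer with these nodules. State the value of s that you assume.

Present the result as the prevalence of *O. jakutensis* nodules by age, which is just what your design measures.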